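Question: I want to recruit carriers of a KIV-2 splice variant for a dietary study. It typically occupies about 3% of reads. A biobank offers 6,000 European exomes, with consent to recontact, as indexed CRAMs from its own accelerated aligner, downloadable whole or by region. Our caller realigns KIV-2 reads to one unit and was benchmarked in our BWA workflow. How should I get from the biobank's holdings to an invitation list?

Best answer: Fetching by region is tempting, but it means trusting an address that another process has assigned. Wherever near-identical things are filed under separate addresses, retrieving one address brings back the filer's mistakes as well. Re-examining that selection cannot reveal what was filed elsewhere.

The biobank's aligner has already chosen which reads belong to KIV-2 and which to neighbouring kringles. If it puts variant-bearing reads outside, a weak signal can drop below detection, and a carrier goes uninvited. If it brings in neighbours' reads with the same base, you could invite a noncarrier. I can't predict which would dominate at your site.

Realignment to one unit leaves those choices in force, so your benchmark does not transfer to these files, even if their aligner is advertised as equivalent to BWA. Download them whole, decode them with the biobank's reference, group by read name and convert to paired FASTQ. Remap all reads to the whole genome using your benchmarked version, options and reference, and only then extract and call. If that is too costly, first process a subset both ways, including known carriers, and take the regional shortcut only if the calls match.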